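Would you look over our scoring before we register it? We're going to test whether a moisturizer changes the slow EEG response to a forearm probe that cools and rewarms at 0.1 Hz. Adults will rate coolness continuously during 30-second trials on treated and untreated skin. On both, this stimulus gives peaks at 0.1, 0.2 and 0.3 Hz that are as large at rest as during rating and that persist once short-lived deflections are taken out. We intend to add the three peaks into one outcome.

Go ahead and add them. A sum becomes questionable when the harmonics depend on the rating task, as can happen with a slowly cycling tone, or when they come from repeated transients that you did not mean to measure. Your harmonics are undiminished at rest and outlast transient removal, so it is reasonable to count them in the slow response to cooling.

For each participant and skin condition, align the trials to the temperature cycle, average them, and take the Fourier amplitude spectrum. A 30-second window gives bins 1/30 Hz apart, which puts each of your three frequencies exactly on a bin. From each peak, subtract the average of the bin just below and the bin just above. Add the three corrected amplitudes, and average the result over your chosen electrodes.

Name those electrodes and frequencies in the registration, and use them for both skin conditions. Register the paired difference in summed amplitude between treated and untreated skin as your primary outcome.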